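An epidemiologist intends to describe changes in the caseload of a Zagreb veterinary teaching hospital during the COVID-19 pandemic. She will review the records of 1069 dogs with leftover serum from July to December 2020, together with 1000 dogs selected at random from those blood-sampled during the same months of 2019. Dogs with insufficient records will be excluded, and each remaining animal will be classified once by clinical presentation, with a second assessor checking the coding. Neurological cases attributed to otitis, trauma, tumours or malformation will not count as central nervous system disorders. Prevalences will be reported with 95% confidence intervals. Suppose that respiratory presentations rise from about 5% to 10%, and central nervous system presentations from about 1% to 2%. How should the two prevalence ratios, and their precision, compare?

The quantity measured is the share of blood-sampled dogs assigned to each category. Before exclusions, respiratory cases would number about 50 of 1000 in 2019 and 107 of 1069 in 2020, while central nervous system cases would number about 10 and 21. Precision depends mainly on these case counts.

A share can rise without any increase in disease if other visits decline. With no change in either condition, a doubling would require the total eligible caseload to halve while these cases kept coming. Deferred routine visits could contribute, and hospital totals would show by how much. Even so, that would be a real change in caseload composition, which is the stated subject.

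The 2020 dogs also had to have leftover serum, whereas the 2019 dogs only had to be blood-sampled. To create a twofold rise, serum would have to remain about twice as often for these presentations as for dogs overall. That is unlikely when availability mostly reflects sample volume and the tests ordered.

The standard error of the log prevalence ratio is the square root of (1/a − 1/n₁ + 1/b − 1/n₂), where a and b are the case counts. This gives about 0.17 for respiratory presentations and 0.38 for central nervous system presentations. Recoding just two or three dogs would noticeably shift the latter ratio but barely affect the former.

Both prevalence ratios should therefore be about 2, with approximate 95% confidence intervals of 1.4 to 2.8 for respiratory presentations and 0.9 to 4.2 for central nervous system presentations. The second interval is about 2.3 times as wide on the log scale, and exclusions will widen both somewhat. The respiratory increase is well supported, while the neurological estimate is compatible with anything from no change to a fourfold rise. Neither ratio shows that SARS-CoV-2 caused the presentations.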